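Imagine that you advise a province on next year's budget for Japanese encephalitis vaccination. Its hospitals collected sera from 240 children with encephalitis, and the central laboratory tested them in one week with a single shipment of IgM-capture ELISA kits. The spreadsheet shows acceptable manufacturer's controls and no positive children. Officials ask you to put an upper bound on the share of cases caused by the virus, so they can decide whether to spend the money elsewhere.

Your bound depends on whether the test could find a case. Ignoring false positives, apparent prevalence equals true prevalence times sensitivity, so a broken assay gives zero however many children are infected. Manufacturer's controls may miss the breakage, since those made of biotinylated IgM pass without functioning antigen or detection antibody. Before calculating, ask whether an independently confirmed Japanese encephalitis IgM serum read positive in each run. Wherever none did, have the samples retested alongside one, ideally a weak one. Until then, tell the officials that these data cannot justify moving the money.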